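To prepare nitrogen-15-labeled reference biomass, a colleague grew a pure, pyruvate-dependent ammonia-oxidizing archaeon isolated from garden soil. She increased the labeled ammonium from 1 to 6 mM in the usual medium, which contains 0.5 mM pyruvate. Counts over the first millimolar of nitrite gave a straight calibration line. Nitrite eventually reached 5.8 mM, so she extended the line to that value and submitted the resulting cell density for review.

Nitrite records how much ammonia was oxidized, and it tracks cell number only while oxidation supports growth. In archaea that rely on pyruvate to destroy their peroxide, the scavenger is gradually used up. Division can then halt while nitrite production carries on. Here ammonium rose sixfold with no additional pyruvate, and the calibration covers only the period when a shortage was least likely. The submitted density could be much too high.

She should count the final culture, or estimate it from extracted DNA measured by fluorometry and calibrated against qPCR. Failing that, she should budget on her last actual count and allow for collection losses.

For the next batch, she should provide pyruvate at half the total molar ammonium or more, which is 3 mM for this medium, and screen for bacteria. That proportion comes from limited experience with Nitrososphaera viennensis, so her isolate may differ. She can check it by plotting cells against nitrite through to the end. If the plot flattens, she should add pyruvate and see whether the counts recover.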